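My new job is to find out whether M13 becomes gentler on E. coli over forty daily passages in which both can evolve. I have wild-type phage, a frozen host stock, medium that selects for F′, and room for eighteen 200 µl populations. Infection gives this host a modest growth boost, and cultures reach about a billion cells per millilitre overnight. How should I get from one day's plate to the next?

Bottlenecks come to mind first, but even 2 µl at that density carries about two million cells. Numbers won't help, though, if the thing I'm studying is gradually leaving those cells. It replicates apart from the chromosome, and survival doesn't depend on it. Anything in that position can leak out of a lineage at division, and may need fresh hosts to offset the leak.

With M13, copy number and virion output sink once infection is established, and faulty inheritance probably explains why it goes missing. An emptied population that grew well would look just like one with a very gentle phage. I could report the answer I was looking for while having no evolved phage at all.

Simple dilution can leave most lines without M13, regardless of the growth boost and F′ selection, so I'll include about 1% uninfected ancestor each time. That amount can maintain the phage, though it isn't a known optimum, and 50% would replace half my evolving hosts daily. Each well gets 196 µl of medium, 2 µl of whole culture and 2 µl of ancestor diluted 1:100. The ancestor must be a fresh overnight from frozen stock, adjusted to similar density, and uninfected controls will receive it too.

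I'll verify persistence every five passages by spotting all filtrates on ancestral lawns, with PCR for the negatives. At passage forty I'll also test the recovered phage's effect on the ancestor, since good growth of its own hosts shows neither that it is present nor that it is harmless.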